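A hasty reader would decide that the growth regulator mTORC1 ignores glucose, since it stays on when activated dendritic cells get galactose instead. In fact, these immune cells maintain their energy by respiring more.

Similarly, a lamin protein that assembles poorly can still line the nucleus, because its lipid anchor holds it there. In both cases, a second support conceals the loss of the first.

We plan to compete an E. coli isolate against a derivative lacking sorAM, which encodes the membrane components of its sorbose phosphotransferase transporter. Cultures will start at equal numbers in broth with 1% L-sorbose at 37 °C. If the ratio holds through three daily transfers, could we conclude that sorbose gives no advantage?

Only one entrance is closed, and cell counts cannot show whether another keeps up the supply.

| Lost | Backup | Preserved |
|---|---|---|
| Rapid glycolysis | Respiration | mTORC1 activity |
| Assembly | Anchor | Location |
| SorAM | Probably other phosphotransferase systems | Growth |

A tie could therefore mean that both strains eat sorbose, and a valuable pathway would be dismissed.

E. coli lacking sorAM can still grow on sorbose, whereas deleting the reductase gene sorE stops that growth. Delete sorE in frame, and test washed cells on sorbose alone for 72 hours. This mutant can be inhibited by sorbose, which exaggerates the parent's advantage, so compare its broth growth with and without the sugar before competing it.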